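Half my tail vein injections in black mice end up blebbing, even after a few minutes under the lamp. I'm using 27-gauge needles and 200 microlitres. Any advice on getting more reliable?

Blebs usually mean you're too deep or the vein isn't dilated enough.

1. Warm the mice in a box at about 37°C for 5 to 10 minutes, watching for overheating, or dip the tail in 40°C water for a minute.
2. Switch to a fresh 29 or 30-gauge insulin syringe. Your volume is fine, though 100 µl is easier.
3. Wipe with ethanol and light the tail from the side or below to find a lateral vein.
4. Hold it taut over your finger, start a third of the way from the tip, and enter bevel up, almost parallel, for 2 to 3 mm.
5. Press gently. At any resistance or blanching, stop and retry nearer the base, up to your protocol's limit.

Practising on albino mice helps. If tails remain unreliable, retro-orbital injection under anaesthesia works well, with approval and training.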